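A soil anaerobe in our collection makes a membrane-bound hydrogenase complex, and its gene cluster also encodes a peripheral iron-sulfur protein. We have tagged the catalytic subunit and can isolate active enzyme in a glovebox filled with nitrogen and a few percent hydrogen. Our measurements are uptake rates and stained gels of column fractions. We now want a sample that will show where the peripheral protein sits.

Rates reflect intact catalytic sites, whereas contact data scale with occupancy, so one can be high while the other vanishes. Glovebox hydrogen is a substrate, and reducing the complex might loosen a partner, which then washes away. E. coli formate hydrogenlyase loses FdhF under hydrogen but keeps some in air, although the mechanism and its generality are unproven.

Therefore, split one cell batch and purify under each atmosphere with matched lysis and buffers. Calculate R = peripheral band intensity / tagged band intensity. Scale up whichever gives higher R, even if activity suffers, and interpret air-exposed metal sites cautiously.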